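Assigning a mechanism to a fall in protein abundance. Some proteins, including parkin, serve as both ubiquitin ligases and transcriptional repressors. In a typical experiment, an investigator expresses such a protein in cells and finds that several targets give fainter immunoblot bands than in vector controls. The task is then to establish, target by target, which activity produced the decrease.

A band weakens when synthesis slows or destruction accelerates. Catalytic-cysteine mutations can reverse both changes, so recovery with such mutants overstates degradation.

Separate the activities by location. Attach a nuclear export signal to the intact enzyme, N-terminally for parkin, then confirm redistribution and match wild-type abundance. Repression is indicated when export restores both transcript and protein. Protein that remains low despite restored mRNA suggests additional cytoplasmic degradation. Nuclear degradation defeats this design, and support for it remains sparse, so confirm assignments through promoter and protein half-life assays.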